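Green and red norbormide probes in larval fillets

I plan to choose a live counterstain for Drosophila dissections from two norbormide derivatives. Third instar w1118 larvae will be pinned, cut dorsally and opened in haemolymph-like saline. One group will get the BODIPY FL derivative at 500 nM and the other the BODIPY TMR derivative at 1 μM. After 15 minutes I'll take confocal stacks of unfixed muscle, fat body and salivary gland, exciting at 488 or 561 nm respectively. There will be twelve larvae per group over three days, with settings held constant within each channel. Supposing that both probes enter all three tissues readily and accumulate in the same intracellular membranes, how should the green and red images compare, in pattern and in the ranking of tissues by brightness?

Larval fat body has some fluorescence of its own, generally more at 488 than at 561 nm, so it could in principle climb the green ranking without binding more probe. For that to happen, its background would have to rival the stain. BODIPY dyes are very bright, however, and ready uptake from a 500 nM or 1 μM bath concentrates them in membranes well above the bath level. At settings suited to that signal, autofluorescence should be a faint background, unlikely to change either pattern or ranking.

The green and red images should therefore look much alike. Both should show the same cytoplasmic membrane pattern around dark nuclear interiors, following the fibre organisation in muscle, running between lipid droplets in fat body and filling much of the cytoplasm in salivary gland. The tissues should rank in the same order of brightness, although near ties may swap. Absolute intensities will differ with concentration, fluorophore and detector settings, so compare rankings within each channel, and choose whichever colour leaves room for your other markers.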